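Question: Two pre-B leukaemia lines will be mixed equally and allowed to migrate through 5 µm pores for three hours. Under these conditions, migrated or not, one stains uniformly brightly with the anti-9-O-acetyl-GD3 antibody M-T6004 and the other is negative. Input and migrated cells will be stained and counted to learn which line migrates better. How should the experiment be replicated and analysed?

Model answer: The readout depends on a small chemical feature, and such features can occur on unexpected carriers and outlast harsh handling. Here, protein-bound O-acetyl sialic acid can survive blotting, and M-T6004 detects many proteins in pre-B leukaemia lysates, including sialylated nucleolin near 100 kDa. Brightness could therefore overstate ganglioside content.

But the stain serves only to tell the lines apart. A bright cell belongs to the same line whether its signal comes from lipid or protein.

Run at least three independent experiments with duplicate wells. Divide the bright-to-negative ratio among migrated cells by the input ratio, average the logarithms within each experiment, and test those averages against zero.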